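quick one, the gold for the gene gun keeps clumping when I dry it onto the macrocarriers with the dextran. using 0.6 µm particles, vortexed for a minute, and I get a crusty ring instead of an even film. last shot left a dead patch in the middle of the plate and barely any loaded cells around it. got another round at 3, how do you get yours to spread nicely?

That ring usually means too much liquid drying slowly, with dextran gluing the gold into clumps that kill the centre. For 3 o'clock, wash the gold in water to remove any glycerol or salt, add salt-free dextran, and bath sonicate for a minute or two, since vortexing won't break up aggregates. Immediately spread about 5 µl thinly over the centre of the macrocarrier with the side of a tip, then dry it quickly over desiccant in the dark. Remix before each carrier.

Check one under a dissecting scope for a fine, even haze. If it's still gritty, halve the gold, and if it's glassy, halve the dextran. If an even film still leaves a dead patch, lower the plate one shelf or use the next rupture disc down.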